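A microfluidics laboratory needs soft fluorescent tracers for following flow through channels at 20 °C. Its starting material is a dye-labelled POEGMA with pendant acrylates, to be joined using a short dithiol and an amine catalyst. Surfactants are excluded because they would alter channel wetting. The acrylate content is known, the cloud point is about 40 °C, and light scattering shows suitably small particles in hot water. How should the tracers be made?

Particles scatter strongly because many chains are gathered in one place. Above 40 °C, poor solubility is enough to gather them. At 20 °C that cohesion disappears, so a usable tracer must be held by crosslinks, which a hot measurement cannot reveal.

Internal crosslinks in turn require internal reagents. Chains heated in an aqueous reagent solution probably exclude much of the dithiol and amine, and could deliver only dissolved fluorescent polymer to the channel. Precipitation from a common solvent should capture the reagents instead.

Accordingly, prepare a single tetrahydrofuran solution containing 0.5 mg/mL polymer, one dithiol molecule for every two acrylates, and catalytic triethylamine. Dispense it straight away, in drops, into a threefold volume of well-stirred, unsalted water at 70 °C. Heat for two hours with the flask vented under a fume hood.

The capture argument is a hypothesis, and its extension to labelled polymer needs checking. Accept the tracers if they scatter clearly above background at 20 °C and shrink on rewarming. Use their swollen diameter when planning the flow experiments, since it may be two or three times the hot value.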